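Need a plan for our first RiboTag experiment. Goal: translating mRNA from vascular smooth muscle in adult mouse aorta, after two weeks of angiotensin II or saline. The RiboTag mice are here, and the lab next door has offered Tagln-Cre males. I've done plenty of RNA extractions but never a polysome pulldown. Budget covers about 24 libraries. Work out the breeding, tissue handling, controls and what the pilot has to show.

I'd use Myh11-CreERT2 if you can get it. Tagln-Cre is constitutive and also labels some myeloid cells and perivascular fat, so angiotensin-driven inflammation could masquerade as smooth muscle regulation. The original Myh11 transgene is Y-linked, so consider Itga8-CreERT2 for both sexes. Tagln-Cre is fine for practice, or with histological validation of hits.

Cross Cre males to homozygous RiboTag females and use the heterozygous, Cre-positive offspring. Give tamoxifen at six to eight weeks (1 mg daily for five days), wait two weeks, then implant saline or angiotensin II pumps, typically 500 to 1,000 ng/kg/min.

Perfuse with cold PBS containing 100 µg/mL cycloheximide, quickly strip the fat and snap-freeze a consistent segment. Pulverize it frozen, since aorta resists homogenization. Lyse in about 1 mL of polysome buffer with NP-40, magnesium, cycloheximide and RNase inhibitor. Clear, save 5% as input, then incubate at 4°C with roughly 5 µg anti-HA for four hours and protein G beads overnight. Wash in 300 mM KCl buffer and elute into RLT.

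Pilot single aortas against pools of two or three, including a Cre-negative pulldown. Require medial HA staining, RIN above 7, several nanograms of RNA, minimal background, and depletion of Pecam1, Ptprc and Adipoq. Myh11 enrichment will be modest because smooth muscle already dominates.

Then sequence six replicates per treatment with paired inputs, making 24 libraries.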